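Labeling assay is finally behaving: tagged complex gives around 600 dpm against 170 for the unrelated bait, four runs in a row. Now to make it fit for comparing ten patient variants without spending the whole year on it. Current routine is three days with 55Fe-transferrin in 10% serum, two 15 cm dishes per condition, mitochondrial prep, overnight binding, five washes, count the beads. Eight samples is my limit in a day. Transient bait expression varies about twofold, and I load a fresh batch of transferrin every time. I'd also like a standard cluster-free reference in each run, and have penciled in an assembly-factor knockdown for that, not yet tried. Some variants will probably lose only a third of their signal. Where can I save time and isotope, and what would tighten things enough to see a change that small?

Your biggest gain will come from normalizing to recovered complex. A one-third loss is only about 145 of your 430 specific dpm, which twofold expression differences will bury. Elute, count 90%, and run 10% on a fluorescent blot with a wild-type dilution series. Probe for bait and a partner, so you can distinguish iron loss from failed assembly. Stable inducible lines are worth making if you already have a single-site integration system.

I'd replace the knockdown with a cluster-ligand mutant, after checking that it assembles, or with depletion of the ligating subunits. Assembly-factor knockdowns are partial and variable, and losing a core factor such as ISCU loads mitochondria with iron that can come down with the beads. Your reference could then read as high as wild type, or higher. This varies between labs, so if you still want it, first check that lysate 55Fe per milligram and unrelated-bait counts stay level under knockdown. If the ligands are unknown, keep the unrelated bait as your floor.

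Also load one batch of transferrin for the whole series, remove free iron, and freeze single-use aliquots. Decay is only about 2% a month. Stick to one serum lot, too.

To save time, label in larger batches and snap-freeze the pellets, then try two-hour binding and whole-cell lysate in place of the mitochondrial prep. Test each shortcut on split wild-type and control samples, and keep the prep if cytosolic ferritin raises the background. Keep all five washes.

For isotope, try 48 hours of labeling in about 15 mL per dish. Dropping to 5% serum may improve labeling by reducing unlabeled iron, provided growth holds. Only go to one dish if these changes buy enough signal. Count to at least 10,000 counts per vial, which gives 1% counting error and takes roughly an hour for your tagged samples.

Each day, run two wild types, the unrelated bait, the cluster-free reference and four variants, shuffling variants between runs. Subtract background, normalize, and express each against that day's wild type. Four independent replicates of all ten take ten runs and should resolve a one-third loss if your coefficient of variation is around 10%. Check that first with a mixture of two parts wild-type lysate to one part control, using counts before bait normalization.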